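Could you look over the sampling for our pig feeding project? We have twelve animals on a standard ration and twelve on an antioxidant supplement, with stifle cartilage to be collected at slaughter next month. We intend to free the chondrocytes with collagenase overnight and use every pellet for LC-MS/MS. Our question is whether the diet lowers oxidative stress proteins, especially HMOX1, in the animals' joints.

Fix the fresh cartilage fragments in 0.1% paraformaldehyde for 2 hours at 4°C, wash in PBS, and only then digest. Isolation drives HMOX1 up so strongly in living chondrocytes that it could bury your dietary effect. Speed and translation inhibitors leave signaling and degradation active, whereas gently fixed tissue should stay close to its original state while still yielding cells and some 7,000 measurable proteins. Verify this beforehand on spare pig joints by fixing matched halves before or after digestion. Those fixed before should contain far less HMOX1.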